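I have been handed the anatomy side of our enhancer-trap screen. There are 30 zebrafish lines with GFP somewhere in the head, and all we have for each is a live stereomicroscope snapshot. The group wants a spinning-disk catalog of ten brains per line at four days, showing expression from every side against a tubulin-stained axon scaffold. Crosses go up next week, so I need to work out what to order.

My first instinct is paraformaldehyde and fine forceps, since the eyes, jaws and gills must go. But 300 brains at around five minutes apiece means 25 hours of dissection.

I should order trichloroacetic acid (TCA) and collagenase instead, and handle each line as one tube. TCA does not cross-link proteins, which is probably why the enzyme can then loosen the body from the brain. I must settle this before anyone fixes a clutch.

I will anesthetize the larvae and give them several hours in 2% TCA in PBST, meaning PBS with 1% Triton X-100. After washes, they get 10–20 minutes rocking in 1 mg/mL collagenase in PBS. At the first sign of breakup I will wash with PBST, swirl them gently in a dish and pick out the brains.

I also need anti-GFP alongside anti-acetylated tubulin, because I cannot rely on native fluorescence or bright-field landmarks afterward. Digestion conditions are not well established, so I will time a spare clutch first and check that its tracts stain without gaps.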